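Can a helpful reagent change the molecule under study? Iron-dependent enzymes are routinely assayed with extra iron. If the product contains an oxygen–oxygen bridge, that supplement can replace it with a rearranged compound of equal mass, probably by splitting the bridge. The enzyme is then credited with the wrong reaction.

Similarly, returning copper and zinc to the enzyme SOD1 restores activity but can oxidize its sulfur-containing side chains. This may explain why the preparation then resists clumping, an effect credited to the bound metals. In both cases, the reagent does its job and quietly reacts elsewhere too.

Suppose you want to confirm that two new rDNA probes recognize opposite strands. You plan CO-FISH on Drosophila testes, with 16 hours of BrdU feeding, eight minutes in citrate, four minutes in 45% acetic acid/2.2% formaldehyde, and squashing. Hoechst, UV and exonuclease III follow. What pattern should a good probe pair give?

Here too, a reactive helper meets the target before the readout, and may leave it in a form nobody intended. The acid helps chromosomes spread, as the metals help the enzymes work, but it probably also breaks DNA, allowing digestion of either strand. Good probes should mark opposite sisters, yet here each may mark both, and you could discard a sound pair. Attractive spreads no more exclude this than full activity excludes damage to SOD1.

Even four minutes in 45% acid can produce hybridization without BrdU. Extra iron can sometimes be omitted altogether, but here the working remedy is to lower the acid.

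1. Mix 130 µL glacial acetic acid, 250 µL 16% formaldehyde and 620 µL water, giving 13% acid/4% formaldehyde.
2. Fix swollen testes for 4–5 minutes, then squash.
3. Carry testes without BrdU through the entire procedure.
4. Judge the probes only when that control is essentially blank.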